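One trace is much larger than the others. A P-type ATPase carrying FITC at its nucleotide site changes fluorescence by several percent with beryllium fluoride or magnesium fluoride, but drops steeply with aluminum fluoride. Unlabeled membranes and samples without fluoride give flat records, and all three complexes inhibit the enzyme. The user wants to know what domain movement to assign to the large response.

Assign it none. The likely cause is nonspecific quenching of FITC by aluminum fluoride. The artifact needs both dye and complex, so each flat control is missing an ingredient. Inhibition shows that the complex binds, but cannot explain the lost light.

To check, add the complete mixture to free dye and to denatured labeled membranes. Monitor pH, since acid also dims fluorescein. A response in either sample indicates interference. Direct reaction with the dye is only suspected, and pumps other than gastric H⁺,K⁺-ATPase need their own tests.

To recover the experiment, omit aluminum and form true E2P with 5 mM MgCl₂ and 5 mM phosphate in potassium-free buffer. Compute 100 × (plateau − baseline)/baseline, allowing for dilution and drift. Judge the beryllium and magnesium responses by their direction and size relative to that reference.

Do not subtract a free-dye correction, because bound dye may respond differently. Examine the aluminum state structurally or by radiolabeled antagonist binding, unless a fully inhibitory concentration passes both interference checks.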